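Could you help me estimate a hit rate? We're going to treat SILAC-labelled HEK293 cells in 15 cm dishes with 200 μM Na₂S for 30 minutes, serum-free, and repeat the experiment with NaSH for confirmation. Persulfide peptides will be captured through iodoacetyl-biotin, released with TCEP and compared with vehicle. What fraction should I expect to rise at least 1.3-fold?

Your two treatments supply the same substance for the same short time, and that substance can't carry out the reaction alone. Treatments that depend on the same extra step can stall together, so their agreement offers less confirmation than it seems to.

Both salts give sulfide in the medium, and getting from sulfide and a reduced thiol to a persulfide takes oxidation. Be prepared for a fraction close to zero, probably in part because of that step. Under your conditions either salt can leave the distribution essentially flat, whereas Na₂S₄ can lift the great majority of peptides. Two blank results might persuade you that these cells have few modifiable sites, or tempt you to chase the handful that cross the threshold by chance.

I can't promise a blank. The site-level evidence is narrow, and elsewhere sulfide salts clearly raise total persulfidation in other cells treated for 1 to 24 hours. Whether time, cell type or assay accounts for that is untested.

Get your estimate from a pilot, replacing the second salt with 200 μM Na₂S₄ for 30 minutes. Normalise to non-cysteine input peptides, and don't centre the eluate. A polysulfide shift beside flat sulfide ratios would mean that the assay works and the pulse induced nothing detectable, while no shift in either calls for troubleshooting. In the full experiment, keep that control, run four replicates with label swaps, and trust scattered sulfide hits only if they survive multiple-testing correction.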